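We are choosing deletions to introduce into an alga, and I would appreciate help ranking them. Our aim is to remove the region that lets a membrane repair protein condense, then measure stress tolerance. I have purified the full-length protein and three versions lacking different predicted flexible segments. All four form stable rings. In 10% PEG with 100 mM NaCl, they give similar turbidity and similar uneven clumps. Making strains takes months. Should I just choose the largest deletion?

Wait on the strains, because these data cannot rank the deletions. All four proteins entered the assay as rings, in which the flexible segments may be tied up. Rings can clump whether or not their subunits can condense, masking the difference you need. Repeat the comparison with free subunits.

First, follow each construct through a urea titration using light scattering and circular dichroism. Find the lowest shared concentration that dissociates all four without unfolding their cores, accepting a partial drop in helicity. A shared value matters because urea itself suppresses droplets. The strategy fails if the cores give way first or if ring formation drives condensation.

Second, dissociate each protein before adding crowder, and retain the urea during the assay. The crowder solution requires (final urea − f × premix urea)/(1 − f), where f is the premix's volume fraction. If 3 M suits your proteins, blend equal volumes of 60 µM protein in 4 M urea and a solution of 2 M urea, 20% PEG 8000 and 200 mM NaCl. Buffer both with 20 mM HEPES at pH 7.6.

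Third, include each protein in plain buffer, in urea, and in PEG with salt. Working at room temperature, record turbidity at 350 nm at five minutes, but classify samples by differential interference contrast at fifteen. The full-length protein must give droplets before their absence in a deletion means anything.

Fourth, move the deletions into an assembly-defective background and omit urea. This checks for denaturation artifacts and is the better setting for mapping protein and salt concentrations. Assess fluidity separately by fusion or photobleaching.

Finally, choose the deletion that most raises the protein concentration needed for droplets while still folding and forming rings in the normal background. You will still need evidence from the alga that the protein condenses there.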